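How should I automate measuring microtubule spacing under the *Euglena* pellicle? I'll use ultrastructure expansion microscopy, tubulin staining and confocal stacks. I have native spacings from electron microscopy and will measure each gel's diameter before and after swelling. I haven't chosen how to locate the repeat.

**Best answer:** Those numbers invite you to scale one material by another's behaviour, which hides any difference between them. Chemists meet this when the pH rule for simple esters overpredicts the stability of amine-bearing polymers, probably because local conditions differ.

If your microtubules expand unlike the gel, a tight search could miss them. That needs checking in *Euglena*, but *Trypanosoma brucei* corset microtubules lie about 300 nm apart, apparently sixfold expanded, when gel, cell length and axonemes suggest about 4.7, probably owing to composition.

First confirm that individual microtubules are resolved, since tight bundles can't be measured this way. Then Fourier-transform ten flat patches and search 0.8–2 times the gel-based prediction. Check that the band reconstructs microtubules rather than whole pellicle strips, and set your window from the measured spread.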